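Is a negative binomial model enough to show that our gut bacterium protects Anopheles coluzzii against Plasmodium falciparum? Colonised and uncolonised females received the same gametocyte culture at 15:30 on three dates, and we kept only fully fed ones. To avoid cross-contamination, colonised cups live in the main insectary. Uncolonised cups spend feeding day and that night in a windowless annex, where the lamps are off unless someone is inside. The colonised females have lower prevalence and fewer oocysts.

No model can settle this, because colonisation, room and lighting coincide. Expect more infection in the annex even if the bacterium does nothing. Darkness from a few hours before feeding until morning raises both prevalence and intensity. It does so at the same feeding hour and with similar meal sizes, so choosing fully fed females is no safeguard.

Repeat with identical lighting for everyone. Keep cups dark for three hours before the feed, cover them with foil during it, and hold them in opaque containers for about 18 hours before restoring 12:12. Use separate, matching containers to prevent contamination, put both groups in each room, and check temperature and humidity inside.

Then fit a binomial model for prevalence and a negative binomial model for counts, with colonisation fixed and feed and cup random. Report 100 × (1 − colonised/control) for each, with the control values.

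The lighting evidence is limited to one laboratory's colony and strain. You can check it by splitting uncolonised females between dark and lit cups in one incubator over several feeds.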